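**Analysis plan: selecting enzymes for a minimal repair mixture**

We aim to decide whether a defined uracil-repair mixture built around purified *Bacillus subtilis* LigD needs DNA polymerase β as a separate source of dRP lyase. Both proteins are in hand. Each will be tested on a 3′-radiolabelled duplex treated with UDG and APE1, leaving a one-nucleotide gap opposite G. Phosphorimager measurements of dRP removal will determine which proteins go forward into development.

**Basis of the decision.** LigD will be judged in reactions containing Mn²⁺ and the templated nucleotide. A shared buffer lacking both might seem fair, because lyase chemistry requires neither. However, polymerase β can act on unfilled gaps, whereas LigD releases no detectable dRP from a UDG/APE1 gap without filling it. That comparison would lead us to add a protein for an activity LigD already has.

1. **Main reactions.** We will incubate 57 nM LigD and 0.53 nM DNA with 0.64 mM MnCl₂ and 10 µM dCTP for 30 minutes at 30°C. A second reaction will use 10 µM CTP, which gives more release and favours sealing. Free dideoxy-CTP will not be used, as it is inserted poorly and supports little release.

2. **Controls.** A tube without LigD or polymerase β will define the background, and polymerase β will show that the dRP is removable. Because LigD's dependence on filling is known for a single gapped sequence, we will also run LigD with Mn²⁺ alone on ours. A blank in that lane will not count against it.

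3. **Work-up.** Remaining dRP will be stabilised with freshly prepared 100 mM NaBH₄ on ice, and samples will be separated by urea-PAGE.

4. **Quantification.** We will express dRP-bearing, unsealed dRP-free and full-length bands as fractions of each lane. Sealed product and uncut DNA have the same length, so only the full-length gain over background will be credited to repair.

5. **Calculation.** Fraction released = (gain in unsealed dRP-free fraction + gain in full-length fraction) ÷ dRP-bearing fraction in the background lane.

6. **Interpretation.** Release of roughly half to two-thirds is the normal expectation for LigD and will not be treated as failure.

If LigD gives clear release when allowed to fill the gap, we will take it forward as the mixture's source of lyase activity.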